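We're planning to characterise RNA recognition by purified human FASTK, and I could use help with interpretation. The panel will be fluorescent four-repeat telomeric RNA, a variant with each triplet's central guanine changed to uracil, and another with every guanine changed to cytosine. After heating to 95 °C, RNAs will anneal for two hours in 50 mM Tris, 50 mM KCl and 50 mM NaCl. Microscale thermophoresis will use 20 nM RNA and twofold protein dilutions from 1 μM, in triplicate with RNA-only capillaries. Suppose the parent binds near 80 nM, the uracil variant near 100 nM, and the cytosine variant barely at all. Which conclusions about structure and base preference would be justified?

The panel compares (UUAGGG)4, which can form a G-quadruplex, with (UUAGUG)4, which retains eight guanines but lacks G-runs, and (UUACCC)4, which has neither. Potassium at 50 mM is in vast excess, and two hours comfortably exceeds the seconds to minutes roughly needed for intramolecular folding. The parent should be folded.

One concern is that the uracil variant might also form a quadruplex. Replacing each central guanine removes the middle tetrad and all consecutive guanines, while assembly between strands is unfavourable at 20 nM. A substantial folded population would be needed to explain a comparable binding curve, which is unlikely.

Another is that RNA titration could mask an affinity difference. For one-to-one binding, half-saturation occurs at Kd plus half the RNA concentration, here 10 nM. Midpoints of 80 and 100 nM would therefore correspond to roughly 70 and 90 nM, well above the titration limit. The top concentration of 1 μM gives about 92% occupancy, enough to define both curves reasonably, although the 1.25-fold difference should not be interpreted.

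The justified reading is that FASTK does not require a quadruplex for tight binding and shows no appreciable preference for the folded parent over the G-containing variant. Loss of binding to the cytosine variant, with a Kd well above 1 μM, supports a preference for guanine over cytosine in this sequence context, since the shared UUA segments are insufficient. The data do not define an exact motif or show whether the parent stays folded once bound.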